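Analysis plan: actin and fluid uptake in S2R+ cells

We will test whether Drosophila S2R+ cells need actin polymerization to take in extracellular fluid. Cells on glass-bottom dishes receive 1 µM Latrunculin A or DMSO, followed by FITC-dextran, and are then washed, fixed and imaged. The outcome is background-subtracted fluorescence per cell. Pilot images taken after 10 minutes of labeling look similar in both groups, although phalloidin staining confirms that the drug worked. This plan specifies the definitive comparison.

The primary endpoint will be the treated-to-control ratio after a 1-minute pulse of 2 mg/mL dextran, with each dish timed individually. The pilot cannot establish entry rates, because these cells expel roughly 40% of loaded dextran within 5 minutes. Latrunculin A slows that exit too, so longer labeling can conceal an entry defect of more than half.

Secondary pulses will last 3, 5 and 10 minutes. Drug exposure will always total 30 minutes, including the pulse. Fixed cells will receive 30 mM ammonium chloride so that acid quenching is not counted as loss.

Efflux will be measured separately. We will load untreated cells for 2 hours, wash, and chase in drug or vehicle, sampling every minute for 5 minutes. The initial fractional loss per minute estimates the rate constant k. We will shorten the primary pulse if it exceeds 0.2/k or early control uptake is not roughly linear.

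An early deficit that fades, together with slower efflux, will be read as inhibition of both entry and exit. Agreement at 10 minutes alone will be reported only as unchanged net accumulation.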